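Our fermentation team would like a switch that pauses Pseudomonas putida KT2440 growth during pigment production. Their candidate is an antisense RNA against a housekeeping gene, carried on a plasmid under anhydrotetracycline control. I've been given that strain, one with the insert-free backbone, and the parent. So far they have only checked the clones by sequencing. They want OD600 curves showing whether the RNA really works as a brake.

We are hoping for slower growth, so I could easily accept it for the wrong reason. In E. coli, anhydrotetracycline at inoculation can hinder cells with an empty tet vector while sparing plasmid-free cells. If that happens here, a useless RNA would look effective against its uninduced culture, and a good one could look unremarkable against the slowed backbone. Waiting until OD600 0.5 can avoid this in E. coli. The evidence is slight and the mechanism unknown, so I must check it in Pseudomonas.

First I'll raise three separate overnight cultures of each strain, with no antibiotic for the parent, and reset them to 0.05 in inducer-free medium. Only when a flask reaches 0.5 will I share it between two vessels, adding 0.2 µg/mL anhydrotetracycline to one and solvent to the other. That dose is also just a starting point. Readings follow immediately and at half-hour intervals for four hours, with thick samples diluted to keep the instrument linear.

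Next I'll plot the backbone alone. Its treated and untreated curves should lie on top of each other. Any consistent gap sends me back to try a smaller dose or later addition, with a check that the RNA is still transcribed.

Once that passes, I'll calculate D = log2(final OD / OD at addition), committing beforehand to two hours. Counting doublings suits cultures that are leaving exponential growth. Each flask yields ΔD = D(treated) − D(untreated), and the brake works if ΔD falls further below zero with the antisense insert than with the backbone. I'll examine the cells too, since elongation into filaments would make turbidity misleading.

An antisense RNA may act too slowly for this window. To extend it, I'd first dose the backbone strain at 0.1, 0.25 and 0.5, then use the lowest density that costs it no growth.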